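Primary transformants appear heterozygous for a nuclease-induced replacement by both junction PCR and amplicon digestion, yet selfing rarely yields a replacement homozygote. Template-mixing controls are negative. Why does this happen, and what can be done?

Most likely the junction is real but lies elsewhere, so template-mixing controls stay negative and even progeny homozygous for it look heterozygous. A donor carrying the target's promoter in any cassette can recombine with itself or another copy and integrate randomly, so map your primers against the entire transferred DNA. Alternatively, in ectopic gene targeting, the donor copies sequence flanking the target and then integrates elsewhere.

Next comes chimerism, in which the replacement is present in the sampled leaf but rarely reaches the gametes. A replacement that harms gametes or embryos is less likely unless the gene is essential.

Score about 40 progeny for both junctions and the native allele. Roughly three quarters carrying a junction, with all retaining the native allele, suggests an ectopic copy. Few or no carriers suggests chimerism. Two carriers per noncarrier with aborted seed suggests embryo lethality, while 1:1 calls for reciprocal crosses to test gamete transmission. Confirm the structure by Southern blot or long-range PCR with both primers well outside the arms, since copied flanks can fool nearby primers.

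Further selfing will not rescue ectopic events. If replacement destroys the cut site, first advance transformants that fully resist digestion and have any junction, even an oversized one, which can mean one side was end joined. Losing both sites probably marks the strong, early cutting that favours heritable replacement. Indels alone also give resistance, so genotype about twelve offspring each and verify both ends. For chimeras, self a confirmed carrier from the next generation or regenerate from positive tissue. Maintain lethal alleles as heterozygotes or complement them.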